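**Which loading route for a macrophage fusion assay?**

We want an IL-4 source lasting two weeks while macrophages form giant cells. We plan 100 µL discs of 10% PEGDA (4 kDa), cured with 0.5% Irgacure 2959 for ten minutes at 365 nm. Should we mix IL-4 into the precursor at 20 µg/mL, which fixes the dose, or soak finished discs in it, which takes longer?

**Best answer**

Your first route puts a tiny amount of cargo inside a running chemical reaction. If a reaction spoils even a limited quantity of whatever is nearby, an abundant ingredient barely changes, but a scarce one can disappear.

Each disc would hold just 2 µg of IL-4, and the curing radicals probably damage or tether nearly that much. Expect under 2% detectable release, although a concentrated model protein such as lysozyme comes out completely. You might then blame the macrophages for failing to fuse.

So take the second route, and keep dilute cytokine out of the cure. Add 5% 3-sulfopropyl acrylate potassium salt to the precursor, because its negative charge slows the escape of positively charged IL-4. Cure blank discs without oxygen, and wash each in 5 mL PBS for five days at 37 °C. Sterilise, rinse three times, and soak each in 500 µL of IL-4 at 2 µg/mL for 24 hours at 37 °C. Then check by ELISA that release meets your fusion assay's needs through day 14.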